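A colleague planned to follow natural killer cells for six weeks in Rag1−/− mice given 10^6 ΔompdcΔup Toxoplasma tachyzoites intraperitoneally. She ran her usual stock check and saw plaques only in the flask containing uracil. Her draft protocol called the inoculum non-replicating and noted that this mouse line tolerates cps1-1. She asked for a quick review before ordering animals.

Approving this draft would commit her to six weeks with mice likely to die in two or three. At that dose, ΔompdcΔup can expand roughly tenfold without reverting. That is only log2(10), or about three doublings, in twelve days, which is too slow for a plaque assay. Host uracil is the likely fuel, although this is unproven.

She should compare her stock directly with cps1-1. She needs to filter fresh tachyzoites, wash them twice and infect fibroblasts at a multiplicity of 0.1 for one hour without uracil. After rinsing, duplicate cultures receive zero uracil or twofold steps from 0.25 to 512 µM. At 32 hours she should count parasites in 50 random vacuoles per culture, completing three independent runs.

The deciding value is the lowest concentration that lifts growth above the zero control. Expect ΔompdcΔup to need about thirtyfold less, which favours using cps1-1. She should then pilot her dose for at least four weeks with wild-type controls and humane endpoints, count parasites through day 12, and reculture them with and without uracil.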